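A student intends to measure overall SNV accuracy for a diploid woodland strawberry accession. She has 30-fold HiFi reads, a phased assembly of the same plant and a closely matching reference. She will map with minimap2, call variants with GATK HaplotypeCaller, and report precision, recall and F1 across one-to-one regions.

**1. When does mapping and masking give poor SNV precision, and is this such a case?**

Trouble arises when a sample carries much sequence without a one-to-one counterpart in the reference, as when one maize line is mapped to another. Reads from that sequence land inside confident regions and create false calls, because a mask controls only where calls are scored. Her sample, however, is woodland strawberry with a close reference, where ordinary minimap2 mapping and masking serve well for SNVs. Occasional false clusters do not change that for an overall accuracy figure. Her plan is suitable.

**2. How should she produce the truth set and the calls?**

She first aligns the assembly to the reference with dipcall, using minimap2's asm5 preset. She keeps the one-to-one regions as her confident regions and validates the truth variants against read k-mers with Merfin.

Next, she maps the HiFi reads to the whole reference with minimap2, using pbmm2 parameters. She runs HaplotypeCaller with ploidy set to two. A workable filter removes calls with quality by depth below 2, raising that threshold to 5 for single-base indels.

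**3. How should she score the calls, and what should she report?**

She compares calls with truth using RTG vcfeval within the confident regions, keeping SNVs separate from indels. Calls that match truth are true positives (TP), unmatched calls are false positives (FP), and missed truth variants are false negatives (FN).

Precision is P = TP/(TP+FP), recall is R = TP/(TP+FN), and F1 = 2PR/(P+R). Giving all three lets a reader see whether errors are mainly extra calls or missed variants. She should run the analysis as planned and report these values as the accession's SNV accuracy in one-to-one regions.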